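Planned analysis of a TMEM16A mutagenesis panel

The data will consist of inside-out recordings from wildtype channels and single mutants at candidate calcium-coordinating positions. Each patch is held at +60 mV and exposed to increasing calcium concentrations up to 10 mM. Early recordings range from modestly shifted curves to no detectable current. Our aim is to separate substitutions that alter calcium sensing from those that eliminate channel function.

The deciding measurement will be a final application of 10 mM CdCl₂ in chelator-free 140 mM NaCl and 10 mM HEPES, pH 7.2. Although cadmium is about three orders of magnitude less potent than calcium on wildtype, binding-site mutations affect it far less, and it needs no engineered cysteine. Calcium and strontium lose potency together, so either could make a working mutant appear absent.

We will first titrate cadmium from 10 µM to 10 mM on wildtype and the weakest responders. Fits will use I = Imax/[1 + (EC50/c)^h], where c denotes concentration and h the Hill coefficient. An EC50 without a plateau will be listed as a lower bound.

Responses must disappear on washout and be missing from untransfected controls. Patches that respond only to cadmium will be taken to contain openable channels with impaired calcium activation. Patches that respond to nothing will remain unclassified, particularly after rundown. Because cadmium may not saturate every mutant, its current will not serve as a maximum for normalization.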